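Geneticists cross yeast mutants to learn whether one defect worsens another. One altered cell-cycle protein reportedly aggravates problems in finishing mitosis when it carries a detection tag, yet relieves them without it. Nobody knows why. The general point is that a tag may matter only in the company of a mutation.

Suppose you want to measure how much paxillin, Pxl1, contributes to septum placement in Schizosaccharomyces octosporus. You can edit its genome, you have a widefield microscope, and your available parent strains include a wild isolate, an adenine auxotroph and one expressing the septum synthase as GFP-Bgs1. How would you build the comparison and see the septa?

The glowing parent is tempting, but it would combine a modified protein with a mutation, and their joint effect needn't show in the control. Unlike our first case, the tag and mutation affect different proteins, so it is Bgs1 that you must keep native.

In the related fission yeast S. pombe, GFP-Bgs1 partly corrects the sliding rings and faulty septation of cells lacking Pxl1, making Pxl1 look less important. For your species that is only a suspicion. So delete pxl1 in an untagged parent, stain with Calcofluor White, and measure each septum's distance from the centre as a percentage of cell length. If you want the fusion too, score a tagged pair alongside, and see whether the difference shrinks.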